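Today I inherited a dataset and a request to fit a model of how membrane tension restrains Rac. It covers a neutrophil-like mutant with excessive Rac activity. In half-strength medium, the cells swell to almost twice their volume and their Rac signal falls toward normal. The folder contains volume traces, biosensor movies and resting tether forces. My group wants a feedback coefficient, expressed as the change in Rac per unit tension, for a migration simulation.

A quick fit would turn volume into tension and assign the Rac rescue to a rise that may never have happened. The coefficient's true denominator could be near zero.

Doubling volume multiplies area by 2^(2/3), or about 1.6. Neutrophil folds can supply roughly twice the resting area, apparently at steady tension. My default is therefore unchanged force, however low it starts. Results vary among laboratories, so we need our own check.

I will request tether forces F from the same cells before and after dilution, with isotonic shams and timing and adhesion matched to the movies. We need enough pairs to bound the smallest meaningful change, plus Arp2/3 inhibition in wild-type cells to show sensitivity. I will calculate T = F²/(8π²κ), where κ is bending rigidity.

If the interval for the tension change includes zero, I will report that these data cannot determine the coefficient. Stronger dilutions that leave cells intact may provide a usable range. Meanwhile, isotonic confinement can help separate shape or curvature effects from osmotic ones.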